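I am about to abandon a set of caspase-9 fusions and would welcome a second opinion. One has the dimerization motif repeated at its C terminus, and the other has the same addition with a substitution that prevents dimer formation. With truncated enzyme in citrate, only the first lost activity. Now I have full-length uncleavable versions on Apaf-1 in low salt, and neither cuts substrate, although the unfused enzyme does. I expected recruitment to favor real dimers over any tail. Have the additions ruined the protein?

Keep them, because both tails may be binding exactly where you aimed them. The substitution cripples a dimer by altering both subunits. Your mutant tail faces an unaltered site and cannot diffuse away, so its remaining affinity may suffice for complete inhibition. Nor must recruitment dislodge it: conditions that strengthen partner binding can tighten the grip on a partner-like tail.

I would proceed this way.

1. Make a full-length uncleavable fusion with the same linker and the motif's residues shuffled, moving the main contacts out of position.
2. Run it alongside the unfused and native-tail proteins, matched in concentration, on Apaf-1 in low salt. Your citrate result validates nothing under these conditions, and it confounds salt, truncation and activation method.
3. If the shuffled version cuts normally, conclude that the block is specific and relabel your mutant as a weakened competitor.
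4. Otherwise, try a different shuffle and the bare linker before blaming fusion itself.

Residual binding remains an inference unless you measure it. Also, Apaf-1 uses this surface, so inhibition alone cannot tell you which partner was excluded.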